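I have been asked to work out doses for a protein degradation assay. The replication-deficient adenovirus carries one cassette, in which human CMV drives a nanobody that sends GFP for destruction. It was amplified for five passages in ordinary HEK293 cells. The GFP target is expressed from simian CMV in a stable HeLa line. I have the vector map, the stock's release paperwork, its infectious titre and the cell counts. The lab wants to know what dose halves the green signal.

The main job is to convert infectious titre into an accurate dose series. For each well, volume equals cell count times the desired infectious units per cell, divided by titre.

Seeing both CMV promoters makes me check where each one sits. If they pointed the same way in one viral genome with the nanobody between them, I would worry about losing it during amplification. Being only about 61% identical does not stop that pair recombining, and titre would hide the loss. I would then want EF1α in place of one.

But the simian promoter is in a HeLa chromosome, and it was never present in the producer cultures. The virus went through all five passages with a single CMV promoter, so there was no flanking pair to delete anything. I can use this stock at its stated titre.

I will set up threefold dilutions with untreated wells and a dose-matched control vector. After subtracting autofluorescence, I will normalise GFP to the control, fit signal against log dose, and read off where it crosses 50%.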